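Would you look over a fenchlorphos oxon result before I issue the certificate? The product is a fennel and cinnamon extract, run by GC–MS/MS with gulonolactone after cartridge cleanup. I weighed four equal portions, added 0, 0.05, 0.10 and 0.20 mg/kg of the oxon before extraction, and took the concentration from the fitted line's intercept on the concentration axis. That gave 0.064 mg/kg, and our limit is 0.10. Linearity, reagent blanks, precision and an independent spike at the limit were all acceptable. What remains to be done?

You can go ahead with the certificate. The time to worry about this compound, or about paraoxon-methyl, is when a herbal extract is read against standards in solvent. Results can then come out around half the true value despite gulonolactone in both, possibly because the protectant and matrix together suppress the response.

Your calibration was built in portions of the sample itself, which is standard addition. The residue and the added oxon met the same matrix and protectant. Any proportional loss shrinks the slope and the response intercept equally, so it cancels when you divide the intercept by the slope to obtain the concentration. Your linearity check and independent spike support that calculation.

Finish the normal review of retention time and ion ratios, then record 0.064 mg/kg with your usual uncertainty and state how it was calibrated. Compare it with 0.10 mg/kg under your ordinary decision rule. Apply no doubling or other recovery factor, as that would count the same loss twice. There is no reason here to repeat the run without protectant.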